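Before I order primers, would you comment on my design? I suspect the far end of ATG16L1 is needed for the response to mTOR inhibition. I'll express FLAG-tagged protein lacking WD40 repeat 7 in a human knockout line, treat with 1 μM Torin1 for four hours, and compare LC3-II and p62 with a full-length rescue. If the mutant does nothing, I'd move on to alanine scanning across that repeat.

Add a construct without any of the WD40 domain before committing to that scan. In HeLa knockouts rescued with tagged ATG16L1, single-repeat deletions essentially abolish canonical LC3 lipidation, even though protein lacking the entire domain supports it. Your mutant could therefore fail without repeat 7 containing any residue that lipidation needs.

Express all three constructs stably, alongside parental and knockout cells. Not every lab gets the same results, so check your lines by probing ATG16L1 and LC3-II at 0, 1 and 6 hours of starvation, with and without bafilomycin.

Then replace the four-hour sample with 0, 1, 3, 6, 12 and 24 hours of Torin1. Whole-domain deletion delays the response by hours, so one sample can mislead in either direction. It also brings basal degradation of long-lived proteins down to around knockout levels, although Torin1 still stimulates it. Measure that in untreated cells with an azidohomoalanine pulse-chase.

The likely outcome is no lipidation without repeat 7 and delayed lipidation without the domain. In that case, don't start the alanine scan on the strength of the failed mutant.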